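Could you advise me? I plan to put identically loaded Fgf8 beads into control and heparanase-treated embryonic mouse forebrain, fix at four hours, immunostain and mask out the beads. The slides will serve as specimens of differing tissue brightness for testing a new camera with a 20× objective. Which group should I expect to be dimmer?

Expect the treated group to be dimmer, though it's worth considering your single late endpoint. When a signal rises and clears, a final reading conceals its history. Here, treated tissue is brighter than control at one hour, and its beads lose about half their signal by four. Anyone using your slides to infer how well Fgf8 spreads would confuse a weakened source with a property of the tissue.

That error requires an inference about why the tissue is dim, and a camera test makes none. Your beads may well become depleted, but a faint specimen serves you whatever made it faint. Fix at four hours and mask the beads as planned, expecting a clear control gradient and very little treated signal.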